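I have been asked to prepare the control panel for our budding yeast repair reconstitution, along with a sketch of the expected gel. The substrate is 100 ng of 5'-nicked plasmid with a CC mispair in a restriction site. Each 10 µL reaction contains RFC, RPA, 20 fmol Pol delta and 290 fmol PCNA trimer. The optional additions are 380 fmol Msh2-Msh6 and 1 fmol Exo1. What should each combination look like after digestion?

I cannot draw a staircase in which each added protein raises the yield. This much Pol delta can displace the nicked strand past the mispair, so my first lane, the core mix, should already cut. One fragment will carry a flap and run slowly, while its partner runs normally.

For the second lane, I divide Msh2-Msh6 by PCNA trimer: 380/290 is about 1.3. At that slight excess, Msh2-Msh6 nearly shuts down displacement through its interaction with PCNA. I will draw this lane almost empty of product. The effect needs no mispair binding, so it will not tell me whether recognition works.

The third lane gets Exo1 without Msh2-Msh6, and I will measure it to see what the nuclease does unaided. The fourth gets both, and product should return with two correctly sized fragments.

Exo1 activity is then lane four compared with lane two. Subtracting lane one would remove a background that Msh2-Msh6 has already suppressed. I will tabulate total cut DNA and mature product separately, and add a duplicate of lane two with PCNA well above Msh2-Msh6, which should restore displacement.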